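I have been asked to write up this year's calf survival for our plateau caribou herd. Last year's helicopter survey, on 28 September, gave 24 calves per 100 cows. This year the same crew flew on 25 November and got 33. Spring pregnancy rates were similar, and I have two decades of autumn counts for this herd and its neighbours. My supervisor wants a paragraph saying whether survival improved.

Observed calf:cow ratios can climb through autumn even while calves die, possibly because mothers join visible groups late. So I cannot call November's figure conservative. I will regress historical ratios on day of year and year, with random herd intercepts, fitting growth and decline periods separately. With the appropriate daily slope b, the adjusted gain is 9 − 58b. I will repeat that at both confidence limits of b, significant or not, and include sampling error. If zero remains plausible, my paragraph will say that improved survival is not established.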